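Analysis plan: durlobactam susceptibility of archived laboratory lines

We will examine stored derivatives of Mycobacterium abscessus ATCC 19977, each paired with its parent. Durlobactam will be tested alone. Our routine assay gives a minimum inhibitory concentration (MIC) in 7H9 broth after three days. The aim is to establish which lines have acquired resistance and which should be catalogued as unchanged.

The primary outcome will be the fold change in MIC by agar dilution. In this background, loss of the penicillin-binding protein PonA1 raises the five-day agar MIC more than sixteenfold, while the three-day broth MIC doubles at most. Classification by broth would therefore miss highly resistant lines. Restricted diffusion, altered physiology on a surface, longer incubation and the different medium are all candidate explanations, and the analysis will favour none.

We will fill 48-well plates with 7H10 agar containing twofold durlobactam dilutions from 1 to 128 mg/L, plus drug-free wells. Each line, its parent and the type strain will be adjusted to an OD600 of 0.05 and spotted at 15 µL per well. After five days at 37 °C, we will record the lowest concentration preventing visible growth, expecting about 8 mg/L for the type strain.

Every MIC will carry its medium and reading time. As a working rule for this study, a repeatable agar rise of at least fourfold over the parent will count as resistance, even when the broth MIC is unchanged.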